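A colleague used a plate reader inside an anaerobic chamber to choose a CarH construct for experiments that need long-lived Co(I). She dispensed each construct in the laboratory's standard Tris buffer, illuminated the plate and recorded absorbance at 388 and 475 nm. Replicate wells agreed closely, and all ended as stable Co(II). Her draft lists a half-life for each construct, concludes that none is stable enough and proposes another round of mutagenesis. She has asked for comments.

Screening in one standard buffer and assigning each half-life to the construct is routine, but it leaves the buffer's contribution invisible. Agreement among wells cannot expose something that every well contains. CarH-bound Co(I) decays to Co(II) more rapidly in Tris than in phosphate, so she may be rejecting usable proteins.

The next plate should come before any mutagenesis. She should exchange each construct thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, as simple dilution carries Tris along. Neighbouring wells should hold the Tris versions, matched for pH, ionic strength, temperature, degassing and light dose. A further row should contain phosphate samples with increasing Tris, to test whether decay accelerates with concentration.

Exponential traces can be fitted to A(t) = A∞ + ΔA·exp(−kt), and constructs ranked by ln(2)/k within each buffer. Only two forms of CarH support the expected improvement, so she must measure it for hers and cannot rescale the old numbers. The revised draft should state the conditions beside every half-life and treat the phosphate values as lower bounds on what the constructs can achieve.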